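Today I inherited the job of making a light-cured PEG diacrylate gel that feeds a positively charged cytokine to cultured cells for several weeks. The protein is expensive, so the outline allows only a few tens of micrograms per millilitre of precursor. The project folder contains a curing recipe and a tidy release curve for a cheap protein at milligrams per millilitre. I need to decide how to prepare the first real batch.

I must cure first and load afterwards. Radicals probably spoil a limited quantity of protein, which would be invisible in that tidy curve but could be virtually all my cytokine.

I will copolymerise 5% 3-sulfopropyl acrylate into protein-free gels so that negative charges slow release. They will get a five-day wash, sterilisation and three rinses, followed by 24 hours at 37 °C in five gel volumes of 2 µg/mL cytokine. Only IL-4 in vitro supports the long duration, so I will pilot my own protein at its working dose, measuring uptake, release and activity.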